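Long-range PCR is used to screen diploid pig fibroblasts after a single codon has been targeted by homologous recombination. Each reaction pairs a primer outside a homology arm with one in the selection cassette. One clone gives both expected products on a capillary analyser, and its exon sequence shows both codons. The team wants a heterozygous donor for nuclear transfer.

A PCR product describes only the DNA between its primers. A tandem duplication reaching beyond those primers can preserve both junctions while keeping a normal copy beside the mutant. The other chromosome supplies the normal codon anyway, so nothing looks wrong.

Quantity does differ: replacement leaves 1 + 1 copies, while duplication leaves 1 + 2. Measure a sequence shared by both versions against an unlinked reference by digital PCR. Calculate 2 × (clone target/reference) ÷ (parental target/reference). Two supports replacement, while three calls for genome sequencing before any transfer.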